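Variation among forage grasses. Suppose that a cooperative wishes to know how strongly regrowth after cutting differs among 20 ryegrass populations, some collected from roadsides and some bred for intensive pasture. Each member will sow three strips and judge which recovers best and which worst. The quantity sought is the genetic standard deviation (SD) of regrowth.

The conventional calculation derives population means from the judgments and then estimates their dispersion, weighting each by its precision. It tends to return too low a value when replication is modest and the genetic SD is roughly double the residual SD or greater. Populations that seldom change places have very uncertain means, and their slight weight is thought to contribute to the loss.

Replication should therefore follow the expected ratio. Allow about 30 farms per population below two. Higher ratios demand more, sometimes upwards of 100, at which point cutting and weighing herbage may be cheaper.

These rules hold for computer-generated trials of 20 entries, judged in threes, with one environment and a normal trait. To carry them to pasture, generate at least 30 artificial trials at each of several SDs, extending well beyond the expected one. Estimate the SD from the continuous values and again from their ranks, noting unsuccessful fits. Retain the design when both reliably recover the truth, and reconsider it and the analysis when neither does. When ranks alone are deficient, enlist more farms or weigh the herbage.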